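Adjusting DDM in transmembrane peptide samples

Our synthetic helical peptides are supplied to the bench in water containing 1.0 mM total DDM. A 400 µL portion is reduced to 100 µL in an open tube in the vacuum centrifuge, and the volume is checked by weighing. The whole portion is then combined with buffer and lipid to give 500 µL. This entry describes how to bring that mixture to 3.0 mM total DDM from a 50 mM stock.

Multiplying the starting detergent concentration by the fold concentration is correct for this procedure. It becomes unreliable when liquid leaves through an ultrafiltration membrane, where detergent may pass or accumulate depending on the device and the starting concentration, whatever the micelle mass suggests. Here, water leaves by evaporation. DDM is not volatile, so it stays in the tube.

1. Divide the starting volume by the final volume. Going from 400 to 100 µL gives a fourfold concentration. Use the weighed volume, because drying time is a poor guide to how much water has gone.

2. Multiply the initial DDM concentration by that number. The sample now contains 4.0 mM. No membrane factor or filtrate assay is needed, since there is no filtrate.

3. Convert this to an amount. Multiplying 4.0 mM by 0.100 mL gives 0.40 µmol, the same as in the original portion. Working in amounts keeps the next dilution simple.

4. Add nothing for peptide-bound DDM. The stated 1.0 mM is a total, so it already includes the bound share, and a further allowance would count it twice.

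5. Mix the concentrate gently and rinse the tube wall with some of the buffer allotted to the mixture. This recovers any film left as the liquid level fell. Make the mixture up to 500 µL.

6. Calculate stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Subtracting the target in the denominator allows for the volume of the stock itself. Here, (1.5 − 0.40) µmol divided by 47 mM gives 23.4 µL.

7. Add the stock, mix without foaming and check the arithmetic. The tube should hold 1.57 µmol in about 523 µL, which is 3.0 mM. Record that value and proceed with reconstitution.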